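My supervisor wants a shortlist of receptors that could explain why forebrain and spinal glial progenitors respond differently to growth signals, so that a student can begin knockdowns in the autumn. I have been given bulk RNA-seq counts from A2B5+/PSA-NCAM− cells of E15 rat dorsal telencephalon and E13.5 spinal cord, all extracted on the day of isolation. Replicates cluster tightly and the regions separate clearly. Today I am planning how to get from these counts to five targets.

Freshly isolated A2B5+/PSA-NCAM− cells from E15 dorsal telencephalon are mostly postmitotic neurons, roughly four in five. My apparent forebrain receptors could therefore be neuronal, while shared progenitor genes could look spinal-enriched through dilution alone. Tight replicates cannot exclude this, and stricter sorting would collect the same mixture. I need new material before choosing targets.

1. I will repeat the PSA-NCAM depletion and A2B5 selection, staining an aliquot from each region for βIII-tubulin. Estimated progenitor yield is total cells multiplied by the negative fraction.
2. I will plate on fibronectin/laminin at 37°C, using serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would preserve neurons and lose progenitors.
3. I will allow about seven days and two passages, discarding nonadherent cells. This is the decisive step, because neurons attach and survive poorly. Spinal cells will get identical treatment so that culture is not confounded with region.
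4. I will restain sister cultures. No βIII-tubulin in 300 cells means under about 1% contamination at 95% confidence. Persistent neurons may justify another passage throughout.
5. I will check that A2B5, nestin and Sox2 are present, and that Olig2, PDGFRα, NG2, O4, CD44 and GFAP are absent from the forebrain cells.
6. Because stem cells could match that profile, I will differentiate spare wells for six days. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.
7. I will rinse, lyse and sequence matched cultures, then rank receptors.

The evidence is thin and transcriptome stability is untested, so my shortlist will apply to culture-expanded cells. Comparing old and new libraries would mix neuron removal with culture effects. For claims about the embryo, I would pilot single-cell sequencing.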